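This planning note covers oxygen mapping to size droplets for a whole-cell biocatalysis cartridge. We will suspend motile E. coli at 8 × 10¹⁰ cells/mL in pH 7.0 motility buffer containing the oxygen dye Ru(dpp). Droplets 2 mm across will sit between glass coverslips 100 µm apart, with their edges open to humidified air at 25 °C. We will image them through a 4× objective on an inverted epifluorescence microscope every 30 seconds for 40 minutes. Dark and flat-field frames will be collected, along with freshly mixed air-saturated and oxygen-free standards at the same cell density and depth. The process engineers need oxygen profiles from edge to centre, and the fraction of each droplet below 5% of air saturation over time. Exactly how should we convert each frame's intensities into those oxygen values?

We would normally subtract the dark frame, divide by the flat field and apply Stern–Volmer. That requires brightness at each pixel to change only with oxygen, so we should check whether it will.

The coverslips fix the depth, humidity limits evaporation, and temperature is constant. Brief exposures every 30 seconds should limit bleaching and photochemical oxygen consumption. The standards match scattering and dye binding, but only while the cells remain evenly distributed.

Will they? At this density, respiration should deplete the interior within minutes, and motile E. coli migrate along oxygen gradients. At about 20 µm/s, swimming the radius takes 1,000/20 = 50 seconds, so even a much slower net drift could build a band near the edge within 40 minutes.

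That band would change scattering. Moreover, Ru(dpp) is a lipophilic cation likely to bind cell envelopes, so the bacteria could carry our sensor with them. A bright band could then read as anoxia, and a dye-depleted region as oxygenated. Freshly mixed standards cannot correct this, and one intensity cannot separate dye amount from quenching.

We therefore shouldn't convert these intensities alone into engineering values. We should acquire lifetime images instead, using a gated or modulated camera, because lifetime is largely independent of dye concentration. With lifetimes τ₀ and τair from the standards, each pixel's percentage of air saturation is 100 × (τ₀/τ − 1)/(τ₀/τair − 1). We then average by distance from the edge for profiles and count the fraction of droplet pixels below 5%, which equals the volume fraction at uniform depth.

We need two precautions: blocking respiration in the air standard, which could otherwise deoxygenate before imaging, and checking the calibration near 5% at several cell densities, since binding can alter quenching. We can be fairly confident of an oxygen-poor core and some redistribution, but how far intensity alone would misplace the boundary is uncertain.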